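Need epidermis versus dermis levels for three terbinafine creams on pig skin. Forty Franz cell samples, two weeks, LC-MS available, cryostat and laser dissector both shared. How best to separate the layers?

I'd cut frozen sections parallel to the skin surface on the cryostat. This limits drug redistribution, and forty samples should take about three or four days, so book it now.

Wash off the cream consistently and take two tape strips to remove residue. Take another 15 to 20 for stratum corneum and assay those separately, since terbinafine concentrates there and can swamp the deeper layers. Punch 8 mm from the dosed area, freeze it flat and mount it dermis down. At about -20 °C, cut 20 µm sections, pooling roughly the first 60 to 100 µm as epidermis. Set that depth from vertical H&E sections of spare skin. Keep the next two sections separate, because the junction undulates, and extract the remainder as dermis. Clean the blade between layers.

Extract in methanol or acetonitrile with an internal standard, ideally deuterated, check recovery from each layer, and report amount per cm². Process the creams in mixed order.

If you can't get the cryostat, heat the foil-wrapped skin at 60 °C for one to two minutes and peel the epidermis with forceps. That takes about a day for all forty, but may shift some drug, and pig skin can peel unevenly, so try spares first. Laser dissection is only worth the time if you need follicles separately. It may under-measure a lipophilic drug like terbinafine by a different factor in each layer, which spiked standards won't show, so you'd also need to check it against homogenized layers from the same skin.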